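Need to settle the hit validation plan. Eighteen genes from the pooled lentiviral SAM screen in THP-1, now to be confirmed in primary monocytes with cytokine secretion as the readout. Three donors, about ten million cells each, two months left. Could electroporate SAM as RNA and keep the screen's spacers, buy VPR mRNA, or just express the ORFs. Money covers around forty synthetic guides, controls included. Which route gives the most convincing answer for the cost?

I'd buy dCas9-VPR mRNA and use your two best screen spacers per gene as standard, chemically modified sgRNAs. SAM spacers usually transfer well to VPR, and you avoid the long, costly MS2 guides. That makes 36 guides, leaving two non-targeting controls, one for a surface marker to check activation, and one for a known regulator of your cytokine.

1. Spend weeks one to three ordering and piloting, ideally on spare monocytes. Choose modified, low-dsRNA mRNA, since RNA sensing can distort cytokine secretion. Compare untouched, pulse-only and VPR plus control guide cells, checking viability, marker induction and response to your stimulus.

2. Start with about 1 µg mRNA and 50 pmol guide per 20 µL reaction, using your electroporator's monocyte program. Confirm that 200,000 cells per reaction recover well, because forty reactions will use eight million per donor.

3. Run the donors in weeks four to six. Split each reaction into two stimulated wells and one unstimulated well, at roughly 30,000 live cells each. Apply the screen's stimulus about 24 hours later, and collect supernatant after 4 to 6 hours for TNF or overnight for IL-6.

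4. Lyse the same wells for target qPCR, so you can distinguish a false hit from failed activation.

5. Call a hit confirmed when both guides induce the gene and shift secretion in the expected direction in all three donors, relative to each donor's non-targeting controls. Keep the last two weeks for follow-up.

ORF mRNAs give the most independent confirmation, but eighteen would stretch your time and money, and expression can be far above physiological levels. Use them for your best two or three hits if funds allow, or for a shortlist if the VPR pilot fails. I'd choose SAM only if you already have working mRNAs and an affordable guide quote. In that case, first titrate the MS2-p65-HSF1 mRNA separately, comparing targeting and scrambled guides from about 0.35% of total RNA mass, since an excess can activate some promoters regardless of the guide.

Before ordering, check the spacers against monocyte start sites in FANTOM5, since THP-1 may use a different promoter.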